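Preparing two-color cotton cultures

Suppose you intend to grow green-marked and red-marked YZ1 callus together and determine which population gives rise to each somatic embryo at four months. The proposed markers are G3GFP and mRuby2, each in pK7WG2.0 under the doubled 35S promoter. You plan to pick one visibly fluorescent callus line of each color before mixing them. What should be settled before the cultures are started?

Likely problem: Both labels will be hard to read when you need them. G3GFP is strong in callus but pale in four-month embryos. mRuby2 begins relatively weak and is barely detectable in embryos. Visible callus is therefore insufficient grounds for choosing either.

Cause: The mechanism behind the fading is unresolved, with the variant itself and line-specific silencing both possible. General promoter inactivity is excluded, because other reporters give bright embryos under doubled 35S.

Fix: Use sfGFP or Clover for green. Both stay bright in embryos and remain visible in the resulting plants and their progeny. Use tdTomato or mCherry for red. tdTomato is brighter but twice as large, which may matter if you fuse it to another protein. Maintain several independent lines of each color.

If a different variant is required, qualify it before mixing any cultures:

1. Put the candidate and a recommended reporter of the same color into the same vector with the same promoter.
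2. Grow about ten independent fluorescent lines of each, together with empty-vector controls.
3. Record each line as callus and as stage-matched four-month embryos, holding the settings constant and below saturation.
4. Remove the empty-vector background at each stage.
5. Express each candidate line's brightness as a ratio to the reference mean, and compare that ratio between stages.

Read the outcome as follows:

- When the ratio declines in nearly all lines, replace the candidate.
- When fading is confined to some lines, work with those that remain bright.
- When embryos stay bright, accept the candidate and confirm it in any organs you will score.
- When candidate and reference both fade throughout, investigate expression and imaging first.

For simple population labels like these, protein size is of little concern, so start the cultures with sfGFP and tdTomato.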